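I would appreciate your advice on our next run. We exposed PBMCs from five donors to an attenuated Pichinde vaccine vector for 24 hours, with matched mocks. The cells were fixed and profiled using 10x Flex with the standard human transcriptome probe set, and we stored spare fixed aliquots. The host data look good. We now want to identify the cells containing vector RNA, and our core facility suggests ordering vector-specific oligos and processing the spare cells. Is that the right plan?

A quick realignment would give essentially no vector counts, and you might wrongly conclude that none of your cells contained the vector. Your core facility is right.

Custom reagents are usually unnecessary when Pichinde or LCMV samples have gone through the 10x 5′ kit. Its oligo-dT primer captures their RNAs even without poly(A) tails, so extending the reference recovers the signal. Your libraries were made with Flex, which sequences ligated probe pairs. The human panel has no Pichinde probes, so there are no overlooked vector reads to recover. Proceed as you would for any target missing from the panel.

1. Order custom probe pairs against the vector's NP, GP, L, Z and transgene transcripts, following the manufacturer's guidance. Use your actual construct sequences, and screen the probes for matches to human RNA.
2. Add them to the human panel and pilot one exposed aliquot with its matched mock. Check first that the aliquots are within their recommended storage period.
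3. Add the custom targets to both the probe set file and the reference, and process both samples identically.
4. Use the mock to measure nonspecific probe signal. Examine empty droplets and lymphocytes from the exposed sample for ambient signal, and set the positive threshold above these backgrounds. Expect most positives to be monocytes or dendritic cells, and compare with flow cytometry if you have it.
5. If the pilot separates signal from background, run the remaining aliquots. Divide positive cells by total cells for each donor and type, and separately report depth-normalized NP counts among positives.
6. Compare host expression among positive, exposed negative and mock cells within each type, using the new libraries so that both measurements come from the same cells.

Describe the positives as containing vector RNA. Probe detection does not demonstrate productive infection, and cells with little RNA may be missed.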